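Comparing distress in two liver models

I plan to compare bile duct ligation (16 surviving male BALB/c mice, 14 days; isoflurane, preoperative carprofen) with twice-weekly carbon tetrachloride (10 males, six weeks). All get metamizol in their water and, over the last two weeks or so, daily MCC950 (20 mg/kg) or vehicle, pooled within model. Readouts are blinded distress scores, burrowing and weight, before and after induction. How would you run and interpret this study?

If I got a misleading answer despite clean baselines and blinding, I would look first at who was counted. Sixteen survivors exclude any ligated mice that died or reached humane endpoints, probably the most distressed. Even a few losses would understate severity, although that would only strengthen a finding that ligation is worse.

Next I would suspect timing. Carbon tetrachloride causes brief episodes of distress after dosing, which measurements between injections could miss. That could flatter this model appreciably, but scheduling deals with it.

Could MCC950 mask distress? Inhibiting NLRP3 might reduce inflammatory pain, and treatment covers nearly all of the ligation period but only the last third of the other model. However, every mouse already receives metamizol, only some receive MCC950, and these readouts also reflect surgery and cholestatic illness. If half were treated, the benefit would need to be roughly twice the gap between models to erase it. I think that unlikely, and the vehicle animals provide a check.

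I would run the study as planned, with predefined humane endpoints and measurements at baseline and in early, middle and late phases, including shortly after injections. I would express changes against each mouse's baseline, monitor water intake, show the treatment subgroups alongside the pooled data, and report every loss with its last observations. I expect ligation to cause greater and more sustained distress, with carbon tetrachloride causing milder, transient changes. I would interpret this as a comparison of the two protocols under this analgesia, with the ligation figures describing survivors.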